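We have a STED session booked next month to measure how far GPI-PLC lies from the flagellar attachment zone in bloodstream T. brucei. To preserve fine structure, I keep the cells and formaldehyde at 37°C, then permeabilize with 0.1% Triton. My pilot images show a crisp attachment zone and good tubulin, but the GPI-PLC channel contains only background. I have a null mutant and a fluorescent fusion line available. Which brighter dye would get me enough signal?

Change the fixation before buying dyes, because your antibody probably never reached GPI-PLC. At 37°C, formaldehyde seems to link the variant surface glycoproteins into a continuous cover that survives Triton. Tubulin still stains, so it gives no warning.

1. Get the cells cold first, as this matters most. Add five volumes of ice-cold PBS at pH 7.5, supplemented with 10 mM glucose and 40 mM sucrose. Spin in a centrifuge precooled to 4°C and rinse away the serum with more cold buffer.
2. Resuspend on ice, mix 1:1 with ice-cold 6% paraformaldehyde, and leave at 0°C for 10 minutes. Do not compromise on room temperature, since intermediate temperatures reportedly weaken the signal.
3. Rinse twice, settle onto poly-lysine coverslips, and block for an hour in 5% BSA with 0.1 M methylamine before staining.
4. Look for a patchy line along the flagellum, next to the attachment zone. Your null mutant should lack it.
5. Before measuring distances, compare that pattern with your fusion line, which needs no antibody, to check that chilling has not moved the protein.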